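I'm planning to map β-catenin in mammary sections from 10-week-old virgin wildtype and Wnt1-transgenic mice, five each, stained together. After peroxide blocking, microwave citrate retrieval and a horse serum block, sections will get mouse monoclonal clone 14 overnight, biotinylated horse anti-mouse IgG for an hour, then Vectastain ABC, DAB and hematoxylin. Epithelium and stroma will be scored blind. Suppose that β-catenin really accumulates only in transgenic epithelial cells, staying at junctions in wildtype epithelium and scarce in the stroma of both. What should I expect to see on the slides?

Let's trace where the brown comes from. Retrieval exposes β-catenin, clone 14 binds it, and the secondary binds clone 14. But that secondary recognizes mouse IgG generally, and our sections contain plenty in vessels, interstitial fluid and plasma cells. Horse serum doesn't mask it, and fixation and microwaving won't reliably destroy it. With ABC amplification, it can easily exceed the scarce stromal β-catenin signal.

Next, ABC can bind endogenous biotin exposed by retrieval, potentially adding granular cytoplasmic staining in adipocytes and epithelium, though probably less. Finally, DAB reports any peroxidase, but our peroxide block should handle the endogenous enzyme.

So we should expect junctional staining in wildtype epithelium and stronger cytoplasmic, sometimes nuclear, staining in transgenic epithelium, plus brown stroma, vessel contents, plasma cells and some luminal material in both genotypes. The more cellular transgenic stroma may even look darker, falsely suggesting stromal accumulation. Staining together and scoring blind won't remove that.

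We should switch to a rabbit primary with a mouse-adsorbed anti-rabbit polymer, or use anti-mouse Fab and avidin/biotin blocks. Before scoring, we should run no-primary sections from both genotypes, where I'd expect the current protocol's stromal staining to persist.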